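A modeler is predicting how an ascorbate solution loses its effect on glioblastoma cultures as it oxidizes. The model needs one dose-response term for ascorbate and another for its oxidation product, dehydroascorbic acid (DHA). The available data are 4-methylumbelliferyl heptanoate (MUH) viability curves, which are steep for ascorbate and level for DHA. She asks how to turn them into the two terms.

A quick fit would set DHA's term to zero and could overstate the activity lost on oxidation. MUH sums esterase activity over cells, so relative cell number equals relative fluorescence divided by relative activity per cell. With that divisor unknown, level fluorescence cannot establish zero effect. DHA can leave protein down by as much as half with MUH barely changed, however well ascorbate registers.

Repeat the DHA series, reading MUH and then sulforhodamine B protein staining in the same wells. If parallel counts support a protein decline, fit effect = 1 − (treated − blank) / (untreated − blank) using the stain's absorbances.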